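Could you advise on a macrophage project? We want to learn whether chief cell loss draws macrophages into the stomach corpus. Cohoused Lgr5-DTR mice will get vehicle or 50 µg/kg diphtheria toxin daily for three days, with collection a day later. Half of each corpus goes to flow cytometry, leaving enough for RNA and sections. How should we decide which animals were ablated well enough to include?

Your target cells are defined by one gene, but you will be looking for them in damaged tissue. A label that seems exclusive under one set of conditions can take in other cells under another. Fly researchers meet this with the breathless reporter, which serves well for imaging embryonic airways but delivers several additional tissues when a sorter collects everything bright.

Lgr5 qPCR, the tempting choice, is as blind to origin as that sorter. Here the additional sources seem to arise after injury, when surviving gland and isthmus cells turn up Lgr5, probably in response to R-spondin 3. You could end up discarding your best-ablated animals.

On your schedule, Lgr5 mRNA can show no decrease despite nearly complete chief cell loss, and in situ hybridization picks up the survivors too. Not every laboratory finds this, so compare RNA with cell counts in a pilot.

Base inclusion on immunofluorescence for gastric intrinsic factor (GIF). Count positive cells per vertically cut gland in matched regions, and calculate depletion as one minus each mouse's count divided by the vehicle mean. Start with an 80–90% cutoff, refine it in the pilot, and confirm histologically that the cells are missing.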